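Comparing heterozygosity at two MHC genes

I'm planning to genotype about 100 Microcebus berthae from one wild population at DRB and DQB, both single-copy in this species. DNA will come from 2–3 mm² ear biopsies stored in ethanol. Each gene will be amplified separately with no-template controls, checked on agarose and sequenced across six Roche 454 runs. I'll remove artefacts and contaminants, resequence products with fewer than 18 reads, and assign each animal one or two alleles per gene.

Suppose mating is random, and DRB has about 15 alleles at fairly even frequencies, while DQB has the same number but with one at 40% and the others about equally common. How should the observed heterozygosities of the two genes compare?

The 18-read minimum deserves a quick calculation, because missing one allele would make a heterozygote look homozygous. For a single-copy gene with evenly amplified alleles, the chance that all 18 reads come from just one is 2 × 0.5^18, or about 1 in 130,000. Even with a 70:30 imbalance it is only about 0.2%. The same minimum applies in all six runs, so read sampling should cost less than one heterozygote across your 200 genotypes, far too few to affect the comparison.

Under random mating, heterozygosity is one minus the sum of the squared allele frequencies. For DRB, this is 1 − 15 × (1/15)², or about 0.93. For DQB, the other 14 alleles each have a frequency near 0.043, giving 1 − (0.40² + 14 × 0.043²), or about 0.81.

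You should therefore see higher heterozygosity at DRB, with roughly 93 heterozygotes per 100 animals against 81 at DQB, give or take three or four each. The common DQB allele alone makes about 16% of animals homozygous.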